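A ratio can change because its denominator changes, even when the quantity of interest stays put.

The calcium dye Fura-2 is read at two excitation wavelengths, and one reading is divided by the other. If the denominator fades faster, the trace creeps upward, suggesting a calcium rise in a resting cell.

Yeast repair efficiency is calculated against a control plasmid's colony count. Certain helicase mutants barely tolerate controls containing telomere repeats, probably because these plasmids establish poorly. The depleted count can make defective repair look healthy.

**Exercise**

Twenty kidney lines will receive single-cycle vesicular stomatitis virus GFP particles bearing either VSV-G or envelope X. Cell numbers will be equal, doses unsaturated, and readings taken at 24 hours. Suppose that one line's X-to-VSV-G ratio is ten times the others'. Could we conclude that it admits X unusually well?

**Solution**

No. The reference has requirements of its own, and failure to meet them raises the quotient. VSV-G corresponds to the fading channel or troubled plasmid: ordinary X entry with tenfold poorer VSV-G entry gives exactly this result.

Nor would weak VSV-G signal justify discarding the line. Evidence from a few lines shows that VSV-G resistance can coexist with efficient infection through another glycoprotein, probably reflecting an entry-specific block. If X reproducibly exceeds dose-matched envelope-free background, the core works there. Keep the line and score the envelopes separately. Convert positive fractions p to −ln(1 − p), subtract the converted background, divide by stock volume, and compare with the same stock on a fixed susceptible line.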